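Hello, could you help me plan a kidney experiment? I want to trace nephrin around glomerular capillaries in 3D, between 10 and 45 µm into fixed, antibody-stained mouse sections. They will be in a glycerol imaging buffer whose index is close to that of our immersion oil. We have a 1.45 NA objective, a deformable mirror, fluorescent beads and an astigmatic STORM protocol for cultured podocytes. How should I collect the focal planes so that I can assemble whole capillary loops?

Plan to correct aberrations and to increase the astigmatism as you go deeper. In glycerol-mounted rat cortex, an oil objective with fixed astigmatism loses z encoding tens of micrometres in, despite correction and a near match of indices. Increasing the amplitude works there down to 50 µm with a 1.49 NA lens. Your tissue and lens differ, so I would begin with a check.

1. **Prepare a section with embedded beads.** Mount it in your imaging buffer. With your usual correction and podocyte setting, scan beads through known z steps near the coverslip and at working depths down to 45 µm.

2. **Compare the slopes.** Plot x width minus y width against z, allowing for focal shift. A clearly flatter slope at depth means you are losing encoding. Sharp lateral images cannot answer this question.

3. **Do not settle for recalibrating a flattened curve.** Axial error is roughly the uncertainty in the width difference divided by the slope. If the slope halves at the same uncertainty, the error doubles. A new calibration can remove bias but leaves that loss in place.

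4. **Simulate the point spread function at every imaging depth.** Use your own objective and medium. As a first model to adjust, include the index mismatch and subtract only the modes your mirror corrects.

5. **Choose an amplitude for each depth.** This step matters most. Vary the astigmatism in the simulation until the curve of width difference against z stays the same from depth to depth. Your near-coverslip curve is a reasonable starting target.

6. **Acquire with both adjustments on the mirror.** Correct the aberrations first, since that improves detection and lateral resolution, and then add the amplitude for that plane.

If the beads show flattening, collect the whole series with these depth-specific amplitudes, convert widths to z with the matched curve, and assemble your loops from those planes.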